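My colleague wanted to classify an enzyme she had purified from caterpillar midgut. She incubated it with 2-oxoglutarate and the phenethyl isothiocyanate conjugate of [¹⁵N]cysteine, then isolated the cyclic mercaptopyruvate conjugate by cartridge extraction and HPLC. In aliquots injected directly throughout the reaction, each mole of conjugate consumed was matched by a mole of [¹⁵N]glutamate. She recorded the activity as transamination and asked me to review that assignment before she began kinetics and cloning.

Her assignment is sound. An isolated cyclic conjugate is weak evidence when the fate of the cysteine nitrogen is unknown, because an amino analogue one dalton lighter can carry that nitrogen until purification converts it to the hydroxy form. Here the nitrogen is fully accounted for before any cleanup. It reaches glutamate mole for mole as substrate disappears, which demonstrates amino transfer and leaves no appreciable pool of such a precursor.

She should proceed as planned. For kinetics, she should measure initial glutamate formation while varying the conjugate at saturating 2-oxoglutarate, keep consumption below about ten percent, and subtract an enzyme-free blank. Fitting v = Vmax[S]/(Km + [S]) will give the apparent constants. To obtain the gene, she should identify tryptic peptides from the purified protein, match them to midgut transcripts, and express the matching aminotransferase. The recombinant protein should then be tested in the same assay beside an empty-vector control. Her report can state that the enzyme transaminates this conjugate in vitro, with its contribution in the living caterpillar still to be measured.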